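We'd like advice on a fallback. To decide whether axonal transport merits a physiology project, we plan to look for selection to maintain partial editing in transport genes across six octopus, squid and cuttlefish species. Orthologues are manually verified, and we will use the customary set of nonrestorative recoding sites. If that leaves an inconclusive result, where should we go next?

Mixed-up paralogues would be most people's first suspect, but your curation covers that. Look instead at the entry requirement, which excludes cases for having a property that the sought-after cases are also likely to have. A rule like that shrinks the sample without necessarily purifying it.

A motor protein that benefits from two variants needs both to function, and a residue used by its ancestors is a good prospect. You may be excluding just such sites while admitting others that now prefer G. A worthwhile project could be shelved as a result.

Bring the restorative sites back, because their history says only that G used to be tolerable. Then calculate what mere compensation would demand.

On each ancestor-to-descendant path, require editing in two species besides the tested one, including at least one descendant of that ancestor. Take the recoding-to-synonymous ratio among sites edited below 5%, and multiply it by the synonymous count above 10%. That is the most strong recoding sites that can prefer A, assuming that weak sites do and that stronger unwanted editing is purged at least as effectively. Under the null, the balance prefer G.

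Simulate substitutions using the background nonsynonymous A-to-G rate for the former and the synonymous rate for the latter. Since transport genes may evolve slowly, also use backgrounds from those genes, over 200 bases from recoding sites. An observed deficit would support the group collectively, though a small set may still lack power.

Labs reach opposing conclusions about coleoid replacement rates, for reasons still unsettled. Before committing to the project, change the sampled species and the ancestral editing rule, one at a time, and see whether the answer holds.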